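An exclusion assay measures how well one virus keeps a second out of mosquito cells. In lines without antiviral RNA interference, however, an ordinarily harmless first virus becomes destructive. Exclusion then looks exceptionally strong, probably because few healthy cells remain to support the newcomer.

Yeast reporter assays ask whether a cell can answer two signals at once. Combining mating pheromone with sorbitol kills many cells by an unknown route, and the dead can appear to have answered only one. Both assays mistake failing health for a particular biological response.

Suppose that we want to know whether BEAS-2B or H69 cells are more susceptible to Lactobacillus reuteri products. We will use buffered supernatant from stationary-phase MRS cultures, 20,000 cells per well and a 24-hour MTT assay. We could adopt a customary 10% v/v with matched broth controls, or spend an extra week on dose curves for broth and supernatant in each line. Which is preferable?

The first option presumes that a common treatment leaves both cultures fit to be compared. Here MRS is the supposedly mild treatment, and BEAS-2B resembles the defenceless mosquito line: about 3% broth can halve its signal, a tenth of the concentration for H69. At 10%, its susceptibility to bacterial products would be overstated against untreated cells and unreliable against broth. Dead yeast can be excluded individually, but MTT pools the whole well, so this injury must be prevented.

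The extra week is the better choice. Prepare twofold dilutions of supernatant and pH-matched, uninoculated broth from 4% to 0.0625%, continuing upwards towards 40% for H69. Identify the doses at which broth leaves both lines about 90% viable or better, which may all be below 1%. Within that range, divide supernatant viability by broth viability and compare the lines.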